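Near 377 nm, a flavoprotein's radical absorbs light strongly, so its amount is often fitted using spectra of the separate proteins. A bound partner can weaken that absorbance, possibly through shielding. With the spectra held constant, the fit can only conclude that less radical is present.

Brain perfusion scans have a similar weakness. Their usual analysis assumes that cerebrospinal fluid gives no signal, so tagged water arriving there is counted as blood flow in nearby grey matter. Each fit converts a faulty premise into a faulty measurement.

Consider this when booking an expansion with us.

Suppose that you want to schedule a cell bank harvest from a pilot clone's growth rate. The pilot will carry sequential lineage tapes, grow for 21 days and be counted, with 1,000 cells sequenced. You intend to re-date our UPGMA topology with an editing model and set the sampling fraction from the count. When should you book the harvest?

That date would rest on two untested inputs, with growth left to absorb their errors. The topology, like the reference spectra, can't be corrected by the fit. Misplaced cells probably push divisions earlier, so you risk booking long before the flasks are ready. The counted fraction may also be wrong for the model, possibly because recovery and filtering are uneven.

The evidence is limited, but re-dating fixed UPGMA can more than double growth, and fixing the fraction can lower it. Don't count on cancellation. Allow two weeks for joint inference of topology and times, or ask us to rescale the UPGMA tree linearly to 21 days. Estimate the sampling fraction, and confirm that the net rate r gives exp(21r) near the pilot count. Then book ln(target cells/seeded cells)/r days after seeding.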